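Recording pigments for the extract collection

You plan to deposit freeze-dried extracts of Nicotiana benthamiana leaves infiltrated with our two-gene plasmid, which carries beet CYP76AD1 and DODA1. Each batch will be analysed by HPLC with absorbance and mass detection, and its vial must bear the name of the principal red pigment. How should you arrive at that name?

1. Expect a little gomphrenin I, because it is the main betacyanin these leaves make without an added glucosyltransferase.
2. Prepare control leaves that also express Db5GT, because they provide betanin for comparison.
3. Run both extracts beside betanin and gomphrenin I standards, since both isomers show m/z 551.1 and a 538 nm maximum.
4. Use RP18 with 2–22% acetonitrile in 0.1% formic acid over 20 minutes at 0.6 ml/min. Confirm that the standards separate, since overlap gives false matches.
5. Label the vial according to the matching retention time.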